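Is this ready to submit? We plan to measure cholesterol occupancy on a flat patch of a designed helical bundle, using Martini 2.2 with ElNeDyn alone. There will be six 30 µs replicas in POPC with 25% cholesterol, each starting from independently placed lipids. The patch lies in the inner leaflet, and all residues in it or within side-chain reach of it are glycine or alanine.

The usual concern is bias from where the cholesterol starts, but your independent placements will expose that as disagreement between replicas.

Your plan does resemble a risky kind, in which a scaffold is held firm while the measurement depends on movable pieces attached to it. Those pieces can go astray in every run without the scaffold showing it. With ElNeDyn, a buried tyrosine can turn into the membrane and change a cholesterol site, which is why groove side chains normally need checking and sometimes restraining.

That takes a side chain able to reach the site, and you have none. In Martini 2.2, glycine and alanine are each a single backbone bead, so the network already holds your whole patch.

Submit it as written. Discard the equilibration period, confirm that the six runs agree, and report their average occupancy with its uncertainty.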